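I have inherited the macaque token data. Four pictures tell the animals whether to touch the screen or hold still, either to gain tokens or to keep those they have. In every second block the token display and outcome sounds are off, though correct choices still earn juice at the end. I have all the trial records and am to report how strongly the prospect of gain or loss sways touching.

My instinct is to treat the blank blocks as a clean readout, but I should predict more Pavlovian bias there. In people, hiding outcomes can suppress responding mainly to loss cues, raising bias even while accuracy improves. That evidence is thin and may not transfer to monkeys.

I'll calculate (touch-to-gain − touch-to-keep) + (hold-to-keep − hold-to-gain) from accuracies per animal and block, then compare block types, adjusting for block number. Before interpreting any rise, I'll plot all four conditions. Reduced perceived control could produce it, but so could caution if touch-to-gain stays near ceiling.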